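Resazurin is supposed to tell you how many living cells a well contains, since they turn it fluorescent. Give anti-androgens to hormone-starved prostate cancer monolayers, though, and fluorescence can climb while numbers stall. The drugs seem to increase conversion per cell, so an inhibitor passes for a stimulant.

The error can also run downward. In yeast, release of GFP from a tagged protein reports how much endoplasmic reticulum has been sent for digestion. DTT stimulates that traffic but probably slows the digesting enzymes, so blots understate it. In both assays, the treatment appears to change the exchange rate between biology and signal. Users of our imaging facility should bear this in mind for requests like the following.

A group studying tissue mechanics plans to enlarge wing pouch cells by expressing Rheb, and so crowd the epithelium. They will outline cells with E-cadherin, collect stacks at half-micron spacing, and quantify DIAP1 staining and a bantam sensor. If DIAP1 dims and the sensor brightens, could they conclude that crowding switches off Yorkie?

The tool for crowding is also a powerful metabolic signal, and neither measurement observes Yorkie directly. Rheb corresponds to the drug, and the amount of each product per unit of Yorkie activity is the exchange rate. If that drops, the group will infer a mechanical response for which they have no evidence.

Rheb hyperactivates TOR, which lowers DIAP1 and bantam activity in wing discs with no detectable fall in Yorkie activity. The mechanism is unresolved, so their agreement is no safeguard. Report only the two decreases unless fj-lacZ, ex-lacZ and a minimal diap1 enhancer, validated by Yorkie knockdown, also decline. Resolve conflicts by measuring enhancer occupancy. Use the same reporters if you shrink cells by inhibiting TOR, since pouch Yorkie then becomes more nuclear and less phosphorylated while binding fewer target sites and producing less transcript.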